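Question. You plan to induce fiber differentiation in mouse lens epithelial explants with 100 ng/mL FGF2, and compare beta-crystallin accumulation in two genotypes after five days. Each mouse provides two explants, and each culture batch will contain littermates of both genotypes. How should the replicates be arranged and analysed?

Model answer. Batch differences need not confound the comparison, since both genotypes appear in every batch.

The large growth factor dose might also give pause, because the design depends on a suitable baseline. Such a dose misleads when it drives change in tissue that was meant to remain normal. Intact mouse lenses, for example, need only about 1 ng/mL for a day, and higher doses suppress basal protrusions and tighten packing.

Here, though, the tissue is an explant and change is the objective. Fiber differentiation requires high FGF2, so the dose is doing the job for which it was chosen.

Keep 100 ng/mL. Average the two explants from each animal, treat the mouse as the replicate, and compare genotypes with batch as a blocking factor.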